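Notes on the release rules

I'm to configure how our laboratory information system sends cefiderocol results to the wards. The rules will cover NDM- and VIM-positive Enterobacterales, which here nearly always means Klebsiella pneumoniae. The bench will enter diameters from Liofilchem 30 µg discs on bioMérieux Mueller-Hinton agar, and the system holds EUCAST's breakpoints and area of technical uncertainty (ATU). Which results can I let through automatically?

I can release clearly susceptible zones, which agree with microdilution. It is tempting to hold only the ATU and release anything smaller as resistant, but with our materials roughly three in four of those smaller zones would be susceptible by commercial microdilution. Some would remain resistant, so I can't simply flip them either.

Every resistant or ATU zone will therefore trigger a pending status and an order for iron-depleted broth microdilution. I'll have the MIC set the category, susceptible at ≤2 mg/L subject to current EUCAST breakpoints, and block both the ward report and the antibiogram export until it arrives.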